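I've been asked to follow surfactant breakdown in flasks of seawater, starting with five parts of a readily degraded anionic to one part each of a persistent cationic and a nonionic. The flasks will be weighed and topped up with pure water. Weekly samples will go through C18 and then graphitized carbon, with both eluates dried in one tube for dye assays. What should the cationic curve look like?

Evaporation would be most people's worry, but topping up takes care of it.

What bothers me is that the target shares its tube with something whose amount will change. If an accompanying substance suppresses detection, its disappearance looks like a gain in target. Enzymes can likewise miss an algal sugar polymer in concentrated culture medium until it is purified, possibly because other polymers inhibit them.

My suppressor is the anionic, which at fivefold excess can make cationics undetectable. So I expect a curve that starts near zero and climbs as the anionic decays, as though the flasks were making cationic surfactant. The nonionic curve is doubtful too, because cationics inflate that assay.

The single tube has to go, since it remixes the anionics caught mainly on C18 with the cationics caught mainly on carbon. I'll dry the eluates separately, redissolve each in 4 mL of water, and run three assays on each. Only the calculated amounts get added. Separation is incomplete, so I'll also check cationic spike recovery in both extracts at every time point.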